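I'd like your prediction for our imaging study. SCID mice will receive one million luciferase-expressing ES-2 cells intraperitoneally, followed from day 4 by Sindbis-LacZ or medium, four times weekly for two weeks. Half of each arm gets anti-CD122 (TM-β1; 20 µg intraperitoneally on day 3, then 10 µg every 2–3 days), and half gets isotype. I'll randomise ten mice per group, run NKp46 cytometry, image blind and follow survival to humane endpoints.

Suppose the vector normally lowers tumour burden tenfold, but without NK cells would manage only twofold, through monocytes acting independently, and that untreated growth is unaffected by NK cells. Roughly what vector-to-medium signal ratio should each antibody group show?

SCID mice lack functional T and B cells but retain NK cells and monocytes, so both proposed routes of tumour control are available. Isotype-treated animals should keep the full tenfold effect. The outcome with anti-CD122 depends on whether it removes the NK contribution while sparing the monocyte one.

One concern is that the antibody might also impair monocytes or macrophages, exaggerating the apparent role of NK cells. CD122 is the beta chain shared by the IL-2 and IL-15 receptors, and it is not exclusive to NK cells. However, the other main populations with high expression, memory CD8 T cells and NKT cells, are essentially absent in SCID mice, while mouse monocytes express little. Moving the ratio from 0.5 towards 1 would require losing most of their antitumour activity, which is unlikely. Loss of NK-derived interferon gamma could weaken macrophage activation, but the twofold effect is specified as NK-independent.

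A second concern is incomplete depletion at these modest doses. If a tenth of the NK effect remained on a logarithmic scale, the ratio would be roughly 0.43 instead of 0.5, so substantial activity would have to survive to change the interpretation. TM-β1 both depletes NK cells and interferes with the IL-15 signalling that sustains them. It is given before the vector, replenished frequently in the tumour compartment, and should not be cleared by an anti-rat antibody response in these mice. NKp46 cytometry provides a check that is not masked by the injected antibody, and is most informative on peritoneal cells from vector-treated animals.

The expected vector-to-medium signal ratio is therefore about 0.1 with isotype and about 0.5 with anti-CD122. The two medium groups should look alike, leaving vector-treated, depleted mice with roughly five times the signal of their vector-treated isotype counterparts.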